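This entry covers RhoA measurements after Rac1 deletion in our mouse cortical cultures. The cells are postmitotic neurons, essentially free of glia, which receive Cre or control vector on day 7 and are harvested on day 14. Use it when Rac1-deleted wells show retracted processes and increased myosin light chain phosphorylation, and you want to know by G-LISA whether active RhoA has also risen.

1. Harvest the cultures as they are. In cycling mutants with a division defect, a RhoA increase confined to G2 can be diluted by cells in other phases, which calls for synchronized fractions. These neurons have left the cycle, so thymidine or RO-3306 would add drug exposure without enriching anything.
2. Match plating density and feeding times between groups, because both can affect RhoA signaling.
3. Lyse quickly on ice, clarify in the cold and snap-freeze aliquots, because RhoA continues to hydrolyze its bound GTP after lysis.
4. Equalize protein and run the G-LISA with a buffer blank and a positive control, so that loading differences or a failed plate cannot mislead you.
5. Blot the same material for total RhoA and for phosphorylated and total myosin light chain, to separate changes in activation from changes in abundance.
6. Compare groups across at least three independent preparations, since wells from one dissection are not independent. If the readings match, report that bulk RhoA activity was not detectably changed on day 14.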